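Dear student,

To learn whether an enzyme moves charge across a membrane, biochemists collapse the opposing voltage with valinomycin and look for faster turnover. But valinomycin can also inhibit one nitric oxide reductase directly, hiding the acceleration. They catch this by testing the enzyme in detergent, where no gradient can form. Any drug with a second, opposing effect can conceal or even invert its first. Now to your project.

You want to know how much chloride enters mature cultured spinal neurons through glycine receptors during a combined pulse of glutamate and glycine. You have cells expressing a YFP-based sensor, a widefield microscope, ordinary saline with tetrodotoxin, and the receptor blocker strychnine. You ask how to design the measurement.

Your drug also has two ways to reach the readout, and the trace will show only their sum. Closing glycine receptors is the intended effect, like collapsing the vesicle's voltage. The opposing one is that, without those receptors holding the potential down, glutamate can depolarize the cell further. In hippocampal cultures strychnine can actually enlarge the chloride response, probably by driving influx through other routes. I only suspect this in spinal neurons, but it could give you a negative glycine contribution, which you might dismiss as acid quenching YFP.

The biochemist can change ionophores. Changing antagonists won't rescue you, since any of them removes the shunt. Instead, use current clamp to compare strychnine, the agonists and both together. If the agonists reach a different voltage under blockade, don't report the subtraction as the receptors' share. And before calling any rise pH, repeat the treatment in about 8 mM external chloride, substituting gluconate. Persistence would point to pH or optics, while a rise caused by influx should disappear.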